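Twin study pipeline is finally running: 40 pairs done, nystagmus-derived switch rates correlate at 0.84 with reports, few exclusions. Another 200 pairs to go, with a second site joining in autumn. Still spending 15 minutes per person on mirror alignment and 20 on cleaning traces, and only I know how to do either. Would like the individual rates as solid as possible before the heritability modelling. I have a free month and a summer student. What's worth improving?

I would spend the month making alignment and cleaning work without you, and measuring test-retest reliability. A correlation of 0.84 is already good, so further detector tuning matters less than keeping operators and sites consistent.

Automate the cleaning first, since the remaining 400 people represent about 130 hours of it. Give the student two weeks to script your rules for blinks, saccades, minimum percept duration and exclusions, with one quality plot per person so that you only review flagged cases. Develop on half the pairs and validate against your manual results on the rest. Calculate rates over usable time only, so frequent blinkers don't look slow. Then freeze the settings and reprocess everyone, blind to zygosity and co-twin results. If full automation falls short, have the script propose edits for approval.

Meanwhile, turn alignment into a one-page procedure. Lock the monitors and chin rest, mark starting mirror positions by interpupillary distance, and let participants make the final adjustment by moving nonius lines on screen, followed by a fusion check. Five minutes is a reasonable target. Have the student run it on ten volunteers without your help, then film it for the second site.

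Use the last fortnight to start retesting 30 to 40 people, a week or more after their first visit. Agreement within a session doesn't show that rates are stable across days, and that noise ends up in the nonshared environment term, lowering heritability. If the intraclass correlation is below about 0.7, compare blocks within sessions. Poor agreement there calls for longer recordings, while good agreement favours a second visit.

Before autumn, match luminance, contrast, size, speed and instructions across sites, and test a few people at both. Even with a high correlation, false detections can inflate slow rates while misses deflate fast ones, so include physical reversals at several rates and compare the slope and intercept of detected against true rate at each site. The same linear compression in everyone leaves heritability unchanged, so it needs correcting only if the sites differ. Keep co-twins at the same site, with a similar mix of identical and fraternal pairs at each. Log site, operator, time of day and caffeine, and include site alongside age and sex in the model, because site differences can masquerade as shared environment.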